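Bafilomycin is used to halt the cell's disposal of its own components so that their turnover can be counted. Probably through oxidative stress, it also switches on an upstream signal in well-fed cells. Against that raised reference, starvation looks weaker than it is.

A tagged fragment used to trace yeast prion aggregates can likewise cancel a mutation's effect on their size, possibly by bringing in fragmenting chaperones. Each tool uses up some of the contrast it was supposed to display.

**Worked case**

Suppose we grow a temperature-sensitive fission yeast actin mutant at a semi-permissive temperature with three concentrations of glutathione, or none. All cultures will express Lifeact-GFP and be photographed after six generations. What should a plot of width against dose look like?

Even the zero-dose cells carry an actin ligand, so the curve may start from an altered point. They correspond to the drug-treated fed cells, and Lifeact, like the prion tracer, can lessen a mutant's defect. The curve may be misleadingly flat.

Lifeact's partial correction of shape is documented too narrowly to predict a slope. Before calling glutathione ineffective, run the series in mutant and wild type with and without the reporter, measuring calcofluor-stained septum width. If Lifeact shifts the starting point or slope, use the untagged curve. If that is also flat, repeat with a glutathione-degrading enzyme deleted, keeping a zero-dose double mutant. Rescue emerging there would suggest that intact glutathione is responsible.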